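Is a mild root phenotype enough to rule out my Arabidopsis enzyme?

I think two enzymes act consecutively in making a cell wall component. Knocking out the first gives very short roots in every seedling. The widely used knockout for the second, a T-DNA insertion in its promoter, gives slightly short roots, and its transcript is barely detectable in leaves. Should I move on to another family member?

Best answer: Keep your candidate for now. A promoter insertion leaves the enzyme's coding sequence intact, and a small amount of enzyme can sustain substantial flux. Leaf RNA cannot tell you how much protein roots contain. Obtain a coding deletion, confirm protein loss in seedling roots, and grow it beside the insertion line, the first enzyme's null and wild type. If the two nulls are equally stunted, and complementation restores growth, the gap needs no extra enzyme. If the deletion remains milder, combine it with mutations in other family members.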